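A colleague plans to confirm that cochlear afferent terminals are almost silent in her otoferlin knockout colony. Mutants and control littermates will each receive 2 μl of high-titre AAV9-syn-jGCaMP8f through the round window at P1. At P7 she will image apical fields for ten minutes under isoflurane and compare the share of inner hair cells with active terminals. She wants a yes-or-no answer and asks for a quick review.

Detected afferent activity depends on labelling: this virus shows around one-tenth as many transients as transgenic GCaMP6, going by an inexact comparison of lines. That matters when someone needs a baseline rate. She, however, is testing for near-total loss between identically injected groups, and the virus resolves that contrast in otoferlin knockouts. Her recordings are long enough, and her scoring already provides the necessary check, that controls have active terminals at nearly half of inner hair cells. Knockouts should have very few. She should proceed as planned.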